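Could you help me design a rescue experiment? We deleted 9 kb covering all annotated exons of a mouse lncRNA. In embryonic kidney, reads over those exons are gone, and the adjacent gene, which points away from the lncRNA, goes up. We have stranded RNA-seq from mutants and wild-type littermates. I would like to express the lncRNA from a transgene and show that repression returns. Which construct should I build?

Before building anything, check that there is repression to restore. Your deletion may have removed termination signals on either strand while sparing unannotated promoters. An antisense RNA that once ended inside those 9 kb could now enter the divergent gene and inflate its counts, which a transgene would not fix.

Plot uniquely mapped coverage by strand through both flanking genes in both genotypes, scaled to show weak intergenic signal. If mutant-only signal reaches the neighbor, confirm continuity by strand-specific RT-PCR. Your next construct should then restore a terminator to test causation, with normal function left unresolved.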